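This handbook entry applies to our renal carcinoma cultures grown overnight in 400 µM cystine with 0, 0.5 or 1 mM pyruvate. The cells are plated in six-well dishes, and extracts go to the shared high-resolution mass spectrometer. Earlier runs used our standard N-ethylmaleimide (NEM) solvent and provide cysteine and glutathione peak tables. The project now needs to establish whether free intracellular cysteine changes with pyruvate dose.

NEM extracts cannot distinguish free cysteine from cysteine reversibly held by pyruvate as 2MTDC. Capping pulls that adduct apart, even at 0.5 mM, so a flat dose response may conceal substantial sequestration. **Base the comparison on NEM-free extracts, measuring the irreversible triose phosphate conjugates 1DC and 3GC.**

1. Seed separate wells for uncapped extracts, capped extracts and cell volume, since each consumes its sample.
2. Prepare labelled standards for identification and normalisation. Incubate 1 mM dihydroxyacetone phosphate (for 1DC) or glyceraldehyde-3-phosphate (for 3GC) with 2.5 mM labelled cysteine at 37°C for one hour. Quench in ten volumes of NEM solvent (80% methanol, 0.5 mM NEM, 2 mM ammonium formate, pH 7).
3. Remove medium with two ice-cold saline washes on ice. Scrape into 500 µL of plain 80% methanol, using NEM solvent only for the wells measuring total available cysteine.
4. Pellet debris for five minutes at 17,000 × g and 4°C, then vacuum-dry 350 µL of supernatant.
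5. Add 40 µL of 80% methanol per µL of cell volume to equalise loading. Vortex and respin.
6. Set aside an aliquot for 2MTDC, which NEM in the standards would deplete. Spike the remainder equally.
7. Acquire HILIC data for the conjugates (positive, 194.0482), Cys–NEM (positive, 247.0747) and 2MTDC (negative, 190.0180). Match retention and fragmentation to standards, because carboxyethylcysteine shares the conjugates' mass.
8. Divide each conjugate by its standard, then by the zero-pyruvate mean. Call sequestration when conjugates decline, 2MTDC increases and Cys–NEM holds up.
9. Quantify triose phosphates and conjugates in spent medium, because altered glycolysis or export can imitate this decline.
10. Require a rising response across 50–800 µM cystine and suppression by 0.5 µM erastin, because these surrogates have little validation and none against directly measured free cysteine.

Report relative changes only. The conjugates build up over time and can miss brief fluctuations.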